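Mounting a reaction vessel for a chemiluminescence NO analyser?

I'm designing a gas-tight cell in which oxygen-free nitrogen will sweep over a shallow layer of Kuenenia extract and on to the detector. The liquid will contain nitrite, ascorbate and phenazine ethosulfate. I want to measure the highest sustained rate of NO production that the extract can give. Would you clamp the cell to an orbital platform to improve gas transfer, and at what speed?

I would use an ordinary stand. In sealed vials with your reagents, shaken Kuenenia preparations are less active than standing ones. Flushing the headspace with nitrogen does increase activity, as does making it bigger, so keep the sweep and the shallow layer. My own reading is that those measures take away NO that would inhibit the enzyme, but that gives you no grounds to expect a gain from shaking.

A swept cell is different enough from a closed vial that the platform might behave otherwise there. To find out, do three still runs and three moving runs with aliquots of the same extract. Hold gas flow, headspace, temperature and anoxic preparation constant, and run a no-enzyme control each way. Compare control-corrected nitrite consumption at two and four hours. Don't judge by a jump in the detector trace when the motor starts, since releasing dissolved NO can produce one without any faster catalysis.

Build the rig stationary, and add the platform only for a sustained increase comfortably larger than your run-to-run differences.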